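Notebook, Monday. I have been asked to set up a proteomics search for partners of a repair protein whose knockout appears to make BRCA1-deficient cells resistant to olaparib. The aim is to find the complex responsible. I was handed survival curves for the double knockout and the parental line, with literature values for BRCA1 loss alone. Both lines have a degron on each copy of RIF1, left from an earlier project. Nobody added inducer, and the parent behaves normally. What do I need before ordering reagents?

I should first repeat the survival curves in BRCA1 single and double knockouts, each with tagged and untagged RIF1, and measure abundance with an anti-RIF1 antibody. An idle degron can leave as little as a tenth of the protein. The parent might tolerate that, while BRCA1-deficient cells could gain resistance from it, so a common background does not protect me. If the second knockout confers resistance with native RIF1, the proteomics goes ahead. If the tag alone explains the resistance, I would be purifying the wrong protein. If both are needed, I must study them together.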